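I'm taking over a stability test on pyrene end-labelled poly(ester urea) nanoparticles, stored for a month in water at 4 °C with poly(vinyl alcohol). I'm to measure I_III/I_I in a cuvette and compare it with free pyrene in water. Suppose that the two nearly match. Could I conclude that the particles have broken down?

That would mean judging a change by its supposed destination, without knowing its origin. A probe reads only its immediate neighbourhood, so an intact structure can look like solvent if the probe sits somewhere wet or polar. My urea-rich backbone might provide such a site, and I could throw away a sound batch.

Pyrene end-labelled poly(ester amide) particles show this risk, though the explanation is uncertain. They read a water-like 0.61 while intact, rise to 0.67–0.69 on degradation, and can fall partway back. For my polymer that is only a suspicion, but a match with water would prove nothing.

I'll measure fresh particles and a portion treated with 2 mM NaOH for 24 hours at 37 °C, reading both at one temperature and verifying cleavage by mass spectrometry. That should establish the direction. Then I'll track stored samples repeatedly from their intact baseline, using time to any peak to compare rates.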